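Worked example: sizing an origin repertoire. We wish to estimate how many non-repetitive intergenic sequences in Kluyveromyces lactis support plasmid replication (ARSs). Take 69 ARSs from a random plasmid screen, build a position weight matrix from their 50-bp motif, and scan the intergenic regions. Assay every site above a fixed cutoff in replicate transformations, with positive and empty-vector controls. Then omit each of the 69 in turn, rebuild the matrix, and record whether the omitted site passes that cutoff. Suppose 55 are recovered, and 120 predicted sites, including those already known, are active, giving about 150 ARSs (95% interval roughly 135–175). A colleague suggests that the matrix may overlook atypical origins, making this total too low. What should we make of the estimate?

Consider what a cell in your original screen experiences. It takes up a plasmid, lands on selective medium, and must load replicative helicases onto that DNA in G1 and fire them in S phase, cycle after cycle, to form a colony. It never encounters your matrix. An atypical origin that works gives a colony too, so your 69 were sampled by function, whether or not they resemble the consensus.

Your colleague is right that the matrix overlooks some origins, but the leave-one-out step measures how often. An omitted atypical origin faces a matrix built without it, just as an undiscovered one would, and counts as a miss if it scores poorly. You recovered 55 of 69, or about 80%, and dividing 120 by that fraction gives about 150. The total therefore already allows for about 30 origins below the cutoff. For the true number to be 240, sensitivity would have to be 50%, which is very hard to reconcile with 55 of 69 in a representative sample.

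The remaining risk is that the screen and matrix miss the same origins. A cell carrying a feeble origin often produces plasmid-free daughters, which stall under selection, leaving a small colony that might go unpicked. If such origins also score poorly, 80% is somewhat optimistic. However, reaching even 200 would require about 80 origins below the cutoff, making up 40% of the repertoire but only 20% of your sample. Nothing here suggests a bias that strong, and the screen and confirmation assay ask the cell to do the same thing, so it would mostly affect sequences that barely qualify as ARSs.

I would keep your estimate of about 150, with its interval of roughly 135–175, as the number of non-repetitive intergenic sequences that support plasmid replication under these conditions. Adding a further allowance for origins the matrix overlooks would count them twice.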